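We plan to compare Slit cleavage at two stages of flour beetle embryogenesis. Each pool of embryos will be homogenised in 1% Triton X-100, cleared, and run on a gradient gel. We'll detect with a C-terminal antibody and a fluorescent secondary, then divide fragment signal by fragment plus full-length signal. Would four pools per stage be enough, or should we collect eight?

Before choosing a number, look at what enters your ratio: two forms of a secreted protein, counted only if they dissolve. Once a protein is cut, its pieces can differ in solubility, and one may be discarded with the debris every time. Replication cannot average that away. If your C-terminal fragment extracts less readily than intact Slit, you will underestimate cleavage, and a change in extractability with age could pass for a change in processing.

For beetles this is only a suspicion, and even fly results vary between labs for unknown reasons. The Drosophila fragment can be clear near 80 kDa without collagenase, or rarely visible until collagenase reveals it near 40 kDa. A missing C-terminal band alone therefore cannot measure cleavage.

Spend your first collection on a recovery check at both stages. Probe for both ends, since an N-terminal fragment shows cleavage even without its partner. Inspect the 40 and 80 kDa regions, allowing that beetle sizes may differ. If the fragment is missing, blot a hot SDS extract of the pellet and the medium from gently dissociated embryos. Incubate the washed cells with and without about 1 mg/mL type VII collagenase for 20 minutes at room temperature, and blot supernatants and pellets. A band confined to the digested sample would suggest matrix retention. Use the ratio only when both forms are recovered and detected comparably, and choose four or eight pools from the scatter under those conditions.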